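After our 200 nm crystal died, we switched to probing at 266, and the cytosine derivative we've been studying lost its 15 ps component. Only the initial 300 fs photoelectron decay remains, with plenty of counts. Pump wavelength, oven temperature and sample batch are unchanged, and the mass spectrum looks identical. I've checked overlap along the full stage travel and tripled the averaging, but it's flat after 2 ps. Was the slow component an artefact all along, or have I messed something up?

Probably neither. My bet is that the 15 ps state is still there and 266 nm can't ionise it. You've dropped from 6.2 to 4.66 eV, which can be enough for the initial bright state but too little for a relaxed dark singlet or triplet. The energy released into vibration mostly stays there on ionisation. The hole also tends to stay in place, so an nπ* state ionises mainly to the cation state with an n hole, which may be out of reach even when the lowest is accessible. Strong early counts therefore say nothing about your sensitivity later.

Check your old spectra first. Subtract the slow component's electron kinetic energy from 6.2 eV to get its binding energy. If those electrons were mostly below about 1.5 eV, the band is out of reach at 266. Better still, reintegrate the old data using only electrons above 1.54 eV. If that reproduces your new trace, you have your explanation.

If the slow band lay well above that cutoff, consider a weaker cross section at 266, then check the delay direction in the old scans. The molecule absorbs 200 nm, so a decay on the side where that pulse arrives first would reflect dynamics it launched.

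To recover the signal now, try focusing the 266 harder for two-photon ionisation, or use two-photon 400 nm, with single-colour backgrounds at negative delay, 3, 15 and 50 ps. A null result there is inconclusive, so replace the crystal too, and keep the new one dry and gently driven.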